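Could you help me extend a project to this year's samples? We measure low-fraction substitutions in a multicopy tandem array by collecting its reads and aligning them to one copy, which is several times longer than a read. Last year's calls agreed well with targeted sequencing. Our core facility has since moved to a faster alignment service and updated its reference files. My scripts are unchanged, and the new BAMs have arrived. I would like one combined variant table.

Put the new samples through last year's genome alignment before merging anything. Your scripts are unchanged, but their input has been selected differently. New software or reference files can shift reads between the array and nearly identical sequence. Aligning to one copy afterward leaves you with both the gaps and the foreign reads, so last year's validation does not cover this batch.

1. Read the old BAM headers to identify the aligner, version, options, and reference.
2. Ask for the new raw reads. Failing that, name-group the complete BAMs and write paired FASTQ.
3. Run every read against the whole genome using the old configuration.
4. Extract at the exact array edges without discarding multimappers, then realign and call as before.
5. Score several new samples against repeat-specific amplicons with F1 = 2TP/(2TP + FP + FN), where TP counts shared calls, FP extra calls, and FN missed calls.

Little is known about which upstream changes matter most. To adopt the faster service, first run a subset through both pipelines and confirm that the calls match.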